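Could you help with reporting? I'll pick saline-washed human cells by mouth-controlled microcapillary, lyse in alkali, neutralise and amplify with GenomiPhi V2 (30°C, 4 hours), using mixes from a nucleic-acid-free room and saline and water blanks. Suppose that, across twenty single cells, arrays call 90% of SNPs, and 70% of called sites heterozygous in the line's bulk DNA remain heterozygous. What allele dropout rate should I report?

A diploid cell holds about 6 pg of DNA, with one copy of each allele, and amplification yields several micrograms, roughly a millionfold increase. An allele that is damaged or primed late can fall far behind its partner before the reaction plateaus. Substantial dropout is therefore expected, and a longer incubation would not restore the balance.

Stray human DNA could distort the estimate by supplying missing alleles or adding foreign ones. To shift it by several percentage points, however, the contaminant would have to cover an appreciable part of the genome, meaning roughly picogram amounts in many tubes. A femtogram is only about a million bases, or under 0.1% of a genome. Washed cells and clean mixes make picogram contamination unlikely to be routine, even with mouth-controlled picking. Product in a blank would not itself show otherwise, because this reaction can generate DNA from primers and trace templates when nothing competes. The informative signs would be human genotypes in blanks, or foreign alleles at sites homozygous in the bulk DNA.

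The denominator also matters. The 70% refers to called sites, so the 10% of no-calls should not be added to the loss. If heterozygous sites also have a 90% call rate, every 100 would give 63 heterozygous calls, 27 homozygous calls and 10 no-calls. Their call rate may be lower, since unbalanced signals often go uncalled, but that would not alter the stated rate among called sites.

The figure to report is 30% allele dropout, defined as the proportion of called, bulk-heterozygous SNPs that were called homozygous in single cells. It should be accompanied by the 90% overall call rate, the call rate at bulk-heterozygous sites and the range across the twenty cells.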